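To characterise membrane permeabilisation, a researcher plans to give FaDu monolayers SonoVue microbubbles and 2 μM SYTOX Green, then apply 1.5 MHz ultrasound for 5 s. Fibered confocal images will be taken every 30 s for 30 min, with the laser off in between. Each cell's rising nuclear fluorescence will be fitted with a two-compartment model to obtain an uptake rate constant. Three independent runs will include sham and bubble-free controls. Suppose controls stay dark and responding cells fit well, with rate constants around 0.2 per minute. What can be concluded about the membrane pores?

Ultrasound with microbubbles made the responding cells permeable to SYTOX Green, but the constant does not establish pore size or lifetime.

The dark controls support permeabilisation, and 0.2 per minute means fluorescence approaches its plateau with a five-minute time constant. However, the dye must enter, reach the nucleus and bind DNA before it is seen. The plateau could reflect resealing, slow redistribution after rapid resealing, or binding sites filling in a cell that stays leaky. In the last case, more dye would give a faster constant with identical pores, and a good fit cannot distinguish these explanations. Vary the dye concentration, and measure resealing by adding dye at intervals after ultrasound.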